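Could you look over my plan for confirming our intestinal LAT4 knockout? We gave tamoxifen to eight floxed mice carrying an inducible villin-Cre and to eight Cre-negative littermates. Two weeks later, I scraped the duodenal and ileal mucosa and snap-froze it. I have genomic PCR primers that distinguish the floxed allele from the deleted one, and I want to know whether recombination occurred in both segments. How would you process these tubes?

Your frozen scrapings are suitable, so proceed with a standard genomic DNA preparation. Scraping causes trouble when LAT4 protein is needed for blotting, probably because it exposes broken cells to digestive proteases. That is when I would wash the gut and isolate villi in cold EDTA. Your assay reads DNA, and its extraction deliberately digests the proteins anyway.

1. Put a small frozen portion of each sample into lysis buffer with proteinase K, and purify the DNA with your usual tissue kit.
2. Measure the concentrations and use equal amounts of template.
3. Amplify both alleles from each segment. Include the Cre-negative littermates, a water control and, if available, DNA known to carry the deletion.
4. Run the products on an agarose gel. A deletion product in both segments, absent from the negative controls, answers your question.

Expect some floxed product to remain, because scrapings contain immune and stromal cells that do not express villin-Cre. Report the result as evidence of recombination, without treating endpoint band brightness as a deletion percentage.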